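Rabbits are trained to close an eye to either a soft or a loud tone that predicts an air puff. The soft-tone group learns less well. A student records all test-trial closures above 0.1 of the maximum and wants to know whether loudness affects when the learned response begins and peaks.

**Why might comparing average latencies mislead?**

Tiny chance movements also exceed 0.1. They represent more of the weaker learners' detections and can imitate mistimed onsets and peaks.

**What should the student inspect?**

She should plot amplitude against latency, looking for small events at all times and for the shared amplitude range that adjustment requires.

**Which model should lead her report?**

For each latency, she should fit `latency ~ loudness + amplitude + factor(session) + (1|rabbit) + (1|rabbit:session)` with uncentered trial amplitudes. The unadjusted estimate should accompany it, since loudness could alter size and timing together.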